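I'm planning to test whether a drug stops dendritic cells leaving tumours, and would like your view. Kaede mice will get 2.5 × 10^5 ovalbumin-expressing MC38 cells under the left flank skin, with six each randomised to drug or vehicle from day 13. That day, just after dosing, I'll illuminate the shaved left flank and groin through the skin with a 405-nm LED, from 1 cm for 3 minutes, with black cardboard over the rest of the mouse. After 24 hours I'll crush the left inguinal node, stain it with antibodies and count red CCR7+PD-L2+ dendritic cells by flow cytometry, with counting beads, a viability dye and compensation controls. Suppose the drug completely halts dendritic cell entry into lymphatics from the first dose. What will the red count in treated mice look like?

I first ask whether red really means that a cell came from the tumour. The inguinal node lies just beneath the illuminated flank and groin, under roughly half a millimetre to a millimetre of skin and fat. Violet light attenuates strongly, but an exposure that converts a subcutaneous tumour should also convert much of that node.

The node already holds CCR7+PD-L2+ dendritic cells from skin and tumour, roughly thousands to tens of thousands. They persist for a few days, and red Kaede lasts for days too, so perhaps half or more of those converted will remain at 24 hours. Against that, I would roughly expect hundreds to a few thousand new red arrivals from the tumour. Converting even a tenth of the node could rival that signal. Cells already inside lymphatics would add only a little.

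I therefore expect a substantial red count in treated mice despite complete blockade, probably somewhat below vehicle and possibly hard to distinguish from it. That would misleadingly suggest a weak drug. I would shield the groin and node, expose only the tumour through an aperture, and check that nodes taken immediately after illumination contain essentially no red cells. Only then should complete blockade give a count near zero.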